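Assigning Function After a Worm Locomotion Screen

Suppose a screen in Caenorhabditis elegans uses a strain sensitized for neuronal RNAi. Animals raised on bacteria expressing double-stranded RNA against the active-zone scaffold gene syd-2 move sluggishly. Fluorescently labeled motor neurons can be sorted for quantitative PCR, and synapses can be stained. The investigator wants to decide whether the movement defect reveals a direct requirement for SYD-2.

Most investigators would first confirm that syd-2 mRNA has fallen and that similar sequences have escaped silencing. Those checks cannot establish that only one gene was perturbed. Prolonged loss of a release component can reduce the mRNA and protein of its partners, sometimes almost as severely as RNAi directed at them. In fly larvae, for instance, Rbp knockdown takes roughly half of the unc-13 transcript with it. Support comes from a single neuron class without rescue, so in worms this is a possibility to examine.

The decisive step is choosing what to measure. Alongside syd-2, include each close partner whose loss could slow the animal, such as unc-13, the RIM gene unc-10 and the calcium channel gene unc-2. Because the phenotype is behavioral, add relevant potassium channels and their modulators, together with other neuronal transcripts to expose a general decline.

Next, sort neurons from stage-matched animals of the same strain fed non-targeting RNA. Verify comparable expression of the reporter and any sensitizing transgene. Where feasible, apply the whole panel to a direct knockdown of the leading partner, which calibrates its loss and tests reciprocity.

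Calculate each gene's relative expression as

R = E^(control Ct − knockdown Ct) / G,

where E is its amplification factor per cycle and G is the geometric mean of the same exponential term for stable reference genes. Set the number of independent populations from their variability, aiming to distinguish R of 0.5–0.7 from 1. Fixed knockdown thresholds are unhelpful, since moderate losses may matter. A partner counts as preserved only when its lower confidence limit excludes a meaningful reduction.

Finally, check decreases by summing partner immunofluorescence within independently marked active zones. If a partner falls, the result is a combined perturbation. A non-overlapping RNAi fragment or a syd-2 mutant tests whether the coupling is biological. Restoring the partner, or finding a perturbation that spares it, tests how much of the sluggishness belongs to SYD-2.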